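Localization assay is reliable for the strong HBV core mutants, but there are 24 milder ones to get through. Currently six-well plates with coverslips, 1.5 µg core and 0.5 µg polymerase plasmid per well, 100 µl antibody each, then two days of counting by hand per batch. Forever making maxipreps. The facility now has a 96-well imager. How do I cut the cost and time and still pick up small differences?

Move to the 96-well imager with automated scoring. Per well, you'll need about a thirtieth of the DNA, and measuring each cell's nuclear to cytoplasmic ratio should detect mild shifts better than hand counting.

Use black, optical-bottom plates with about 8,000 to 10,000 cells per well, assuming Huh7 or similar. Start with 50 ng core and 7 ng polymerase, scaling the transfection reagent to match. That's deliberately less polymerase than your 3:1 mix, because excess tends to hold core in the cytoplasm and can mask mild mutants while strong ones still show. Transfection-grade minipreps will cover the mutants, provided you prepare wild type the same way, and one polymerase maxiprep will cover everything. Use 35 to 40 µl antibody per well at your present dilution, with a multichannel pipette and gentle washes.

Run one pilot plate first, with wild type, a strong mutant and a mild one. Keeping polymerase below a fifth of the core plasmid mass is only a rough guide, so compare your current 3:1 ratio with 7:1, 15:1 and no polymerase, keeping core constant and topping up with carrier. Pick the low dose with the best separation relative to well variation, and check it against a hand count.

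For the screen, fill the outer wells with PBS. The inner 60 hold 12 mutants in quadruplicate, six wild type wells, three strong mutant wells and three untransfected wells, so two plates cover the set. Scatter the positions and repeat on three separate days. Leaving freshly seeded plates at room temperature for 20 minutes helps the cells settle evenly.

Image at 20x, confocal if available, aiming for at least 200 core-positive cells per well. Segment nuclei on DAPI, measure core there and in a surrounding ring, and exclude saturated cells. Compare well medians with wild type on the same plate at matched expression, since wild type can itself be nuclear at low levels. Treat each day as one replicate and correct for multiple comparisons.

Confirm hits with a fresh prep on coverslips, and check any mutant without polymerase before calling it cytoplasmic. If the small wells prove too noisy, 24-well glass-bottom plates with the same automated analysis still save most of the work.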